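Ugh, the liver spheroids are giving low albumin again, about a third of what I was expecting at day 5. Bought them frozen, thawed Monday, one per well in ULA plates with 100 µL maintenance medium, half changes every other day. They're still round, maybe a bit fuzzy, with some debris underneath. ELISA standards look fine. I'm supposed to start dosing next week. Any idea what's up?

My best bet is cell loss after thawing, given the fuzziness and debris, although albumin can still be recovering at day 5. Compare diameter and ATP in four to six spheroids with the supplier's lot data.

If ATP is down about as much as albumin, you have fewer live cells, so send the supplier photos and ask for replacements. If ATP is normal, suspect slow recovery or the medium, and make it fresh with insulin and dexamethasone. Also check your dilution factor and units, allowing for carryover from half changes.

Gently wash off the debris, keeping the tip off the bottom, and measure a timed 24-hour collection around days 7 and 9. Dose if the edges tighten and albumin is steady or rising, using each well's own baseline. If it's falling, postpone.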